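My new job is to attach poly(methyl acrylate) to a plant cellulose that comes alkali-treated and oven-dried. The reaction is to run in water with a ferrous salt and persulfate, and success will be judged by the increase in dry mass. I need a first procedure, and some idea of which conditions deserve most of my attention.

My first thought is to guard against oxygen and keep the iron low, since both can consume radicals. That could miss the biggest effect. Dried, mercerized citrus peel cellulose grafted at 55 °C gains about 2% as it comes, but over 80% after a day's stirred soak in water. Once it is soaked, with distilled monomer under a condenser, nitrogen and degassed water do not help, and cutting iron to half of equimolar hurts. My fiber may behave differently, but the full soak is the first thing to try.

I will stir 0.5 g of weighed dry fiber slowly in 100 mL of water at room temperature for 24 h. I will warm that same suspension to 40 °C, add ferrous ammonium sulfate and potassium persulfate in equal molar amounts, and stir for 10–15 min. I have no firm dose, so I will begin with a few millimolar of each and adjust.

In the hood, I will slowly add distilled methyl acrylate to 0.24 mol/L and graft at 55 °C for 120 min, in air under a condenser. After washing with water, I will Soxhlet-extract with acetone for 72 h so that loose homopolymer does not count as graft. Then I will dry the product and calculate the percentage gain as 100 × (final mass − initial mass)/initial mass.

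The other settings still matter. Even soaked citrus fiber gains only about a tenth of its mass or less at 45 °C, after 60 min, or with half the persulfate. Using 50 or 125 mL of water also costs a great deal.

Once grafting goes well, I can compare two soaked portions with two thoroughly dispersed just before reaction, all from one dried batch and with the same reagents. Similar extracted gains would let me switch to dispersion, while a clear lead for soaking would justify the day. For now, every run gets the full 24 h.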